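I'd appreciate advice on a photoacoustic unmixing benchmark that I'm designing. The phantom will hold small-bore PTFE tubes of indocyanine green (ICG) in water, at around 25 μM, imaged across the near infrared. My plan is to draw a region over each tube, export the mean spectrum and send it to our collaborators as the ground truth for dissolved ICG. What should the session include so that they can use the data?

Build the session around finding out whether that spectrum deserves to be called ground truth. ICG in narrow PTFE has a hollow-looking cross-section, and relative to the cuvette its two bands are better balanced and sit about 20 nm longer in wavelength. Your collaborators could end up penalizing an algorithm for using the correct solution spectrum.

Reserve identical tubes for water, 99.2 mM copper sulfate and nickel sulfate. Match the absorbers at a peak optical density of 1 per centimeter, run each through the spectrophotometer, and image everything together. Check for a bright ICG rim beside the more evenly filled sulfates before drawing regions.

Next, subtract background from each region's mean. At every wavelength, divide copper's absorbance by its photoacoustic signal and scale the other tubes by that factor. The decisive plot is scaled nickel against its own absorbance, since it tests the scanner independently.

Don't slide the ICG curve back by 20 nm, as the shift is no fixed constant and the band heights would remain wrong. If nickel lines up and ICG doesn't, leave the scanner as calibrated and take the ICG curve out of the ground truth set.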